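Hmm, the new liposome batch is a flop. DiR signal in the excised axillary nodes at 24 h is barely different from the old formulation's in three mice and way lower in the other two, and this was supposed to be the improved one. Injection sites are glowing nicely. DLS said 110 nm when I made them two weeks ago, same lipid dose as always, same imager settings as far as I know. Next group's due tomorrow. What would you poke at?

I'd rerun the DLS today, because my first suspect is aggregation or fusion over those two weeks. Larger particles stay at the injection site, though a bright site alone proves little, since much of the dose normally stays there.

- Check size and PDI in both storage buffer and saline, with the old formulation alongside. If it's well above 110 nm or the PDI exceeds about 0.2, re-extrude and recheck lipid and dye recovery, or make it fresh.
- The two low mice make me suspect injection placement or node collection. Keep site, depth and volume identical, and take brachial and inguinal nodes too, in case drainage went elsewhere. A spare mouse given Evans blue will show the route.
- Equal lipid doesn't guarantee equal brightness. Image matched dilutions of both formulations, intact and dissolved in ethanol. Lower dissolved signal means less DiR, while a bigger jump on dissolving suggests quenching.
- Check exposure, filters and binning in the saved files, and compare radiant efficiency rather than raw counts.

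If all that passes, go ahead tomorrow with the old formulation in the same session, adding a 4 to 6 h point if you have the mice. The new one may peak earlier or simply be no better, which five mice can't settle. If the size has drifted and you can't remake it tonight, postpone.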